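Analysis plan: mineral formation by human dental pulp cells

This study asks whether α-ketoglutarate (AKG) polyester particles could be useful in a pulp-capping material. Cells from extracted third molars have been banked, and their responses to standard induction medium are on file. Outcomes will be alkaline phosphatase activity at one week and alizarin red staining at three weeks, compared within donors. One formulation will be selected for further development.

Select the diol by pulp cell tolerance, starting with 1,8-octanediol condensed 1:1 with AKG (120 °C, vacuum, 36 hours). Selecting for slow degradation would favor 1,10-decanediol, whose particles inhibit osteoblast differentiation and intensify macrophage inflammation. Because the diol can flip the effect's direction, we will never pool results across diols. The ranking is unconfirmed in pulp cells, so advancement requires both outcomes to surpass untreated, diol-only and size-matched PLGA controls, with macrophages checked with and without lipopolysaccharide. Tolerance of free diol alone will not qualify a formulation, because engulfed particles may concentrate exposure.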